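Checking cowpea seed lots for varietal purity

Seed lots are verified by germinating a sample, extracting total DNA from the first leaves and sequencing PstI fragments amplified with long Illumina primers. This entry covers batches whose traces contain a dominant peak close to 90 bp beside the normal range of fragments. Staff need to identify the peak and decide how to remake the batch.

Short products arise from dimers or from primers copying unintended templates, so length cannot identify them. In common bean, this peak probably comes from mitochondrial mispriming. Cowpea needs its own check.

1. Test water and lambda, nuclear, chloroplast, mitochondrial and total DNA. Continue if only the last two give the peak, implicating mitochondria.
2. Release organelle DNA from ground leaf with buffered 0.5% Triton X-100, then collect nuclei for extraction (200 g, 10 minutes).
3. Amplify for about 24 cycles (95°C and 72°C, 20 seconds each) with primers that anneal at 72°C, weakening partial matches.
4. Verify suppression before size selection masks the peak.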